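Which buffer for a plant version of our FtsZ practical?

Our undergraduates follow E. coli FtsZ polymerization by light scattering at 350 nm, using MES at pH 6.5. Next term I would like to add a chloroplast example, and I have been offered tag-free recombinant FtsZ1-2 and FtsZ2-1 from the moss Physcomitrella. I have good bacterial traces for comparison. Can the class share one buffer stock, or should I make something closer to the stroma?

Best answer: Both are poor choices, because these moss proteins aggregate at acidic and neutral pH. Your students would be measuring clumps. Make a separate stock of 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Titrate with KOH, since sodium inhibits activity, and avoid extra KCl, which precipitates them. Give 7.5 µM protein 5 mM GTP at 25 °C. The solubility evidence is limited, so rehearse beforehand with a GTP-free control. Keep E. coli FtsZ in its usual buffer.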